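Anyone surveying bacterial genomes might take it for granted that a repeat which leaves a gene readable also leaves it active. However, the repeat encodes part of the enzyme, and a single added amino acid can disable it, for reasons still unexplained. The survey then lists too many active strains.

Mosquito surveys can overcount too. Malaria cysts in the gut show that infection has taken hold, but in the heat many of these infections never deliver parasites to the salivary glands, so the insects never become infectious.

In each case, the tally is taken before the last hurdle.

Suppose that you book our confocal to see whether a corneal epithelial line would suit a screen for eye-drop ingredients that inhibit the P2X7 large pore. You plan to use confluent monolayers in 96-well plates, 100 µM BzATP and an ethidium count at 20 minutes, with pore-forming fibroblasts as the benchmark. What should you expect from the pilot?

This pilot also scores a low hurdle, so partial and complete successes will look alike. Stained nuclei resemble readable genes or infected guts, while the function you need is passage of large cations. You could approve the line and spend a whole screen trying to inhibit a pore that it doesn't form.

Expect an encouraging count, perhaps as high as the fibroblasts', but don't accept it as evidence of the large pore. Corneal monolayers can reach that count after a later start while admitting essentially no TO-PRO-3, a larger dye. This is known for one line, so check yours.

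We recommend parallel ethidium and TO-PRO-3 wells, excited at 543 and 633 nm respectively. Include vehicle, agonist, and agonist plus selective antagonist for both cell types. Acquire every few seconds for at least 20 minutes at 37°C and compare onset times. Book the screen only if your line shows antagonist-sensitive uptake of both dyes.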